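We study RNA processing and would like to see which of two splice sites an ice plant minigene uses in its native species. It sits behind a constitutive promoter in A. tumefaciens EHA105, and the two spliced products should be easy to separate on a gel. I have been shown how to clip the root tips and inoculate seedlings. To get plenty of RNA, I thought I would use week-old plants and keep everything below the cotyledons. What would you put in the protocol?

The part you plan to throw away is the part you should keep. With this strain, young ice plant seedlings express introduced DNA predominantly in their cotyledons. Roots show no GUS staining, even though clipping them helps transformation overall. Your prep could contain plenty of RNA and too little minigene transcript to see either product.

First, use three-day-old seedlings, or five-day-old ones at a pinch. At a week, expect only a small minority to express, and only in the hypocotyl. Induce the bacteria in acidic AB-MES with 200 µM acetosyringone, clip the tips, co-cultivate for two days and allow one day to recover.

Second, put a companion dish through the same treatment with intron-containing GUS, preferably under your promoter. Stain those plants intact. Because bacteria cannot remove the intron, this tells you where plant cells are expressing. The organ preference has not been widely tested, so let your own stain confirm it.

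Third, get your mass by pooling. Weigh spare cotyledon pairs and use n = desired mass / mass per pair, without exceeding the column's limit. Roughly 0.75 × n seedlings should provide expressing cotyledons. Replace that factor with your own staining rate, and remember that even a positive pair may contain few expressing cells.

Fourth, when recovery ends, remove the cotyledons, blot them and freeze them straight away, with no hypocotyl or root attached.

Fifth, amplify with primers that distinguish the minigene from the native gene. Include a plant reference, a no-RT reaction and plasmid template, which also marks the unspliced size. If the reference is the only cDNA product, check the companion dish before suspecting your design.

Your result will describe splicing in cotyledons. Should you need roots, try A. rhizogenes A4 or A8196 and harvest one to two days after co-cultivation. That option is less well established, so verify it with intron-GUS.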